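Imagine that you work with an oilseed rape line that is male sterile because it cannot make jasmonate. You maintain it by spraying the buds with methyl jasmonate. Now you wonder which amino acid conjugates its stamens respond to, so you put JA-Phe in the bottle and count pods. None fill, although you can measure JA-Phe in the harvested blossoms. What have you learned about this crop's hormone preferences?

So far you have learned very little. Ask what your test would say about a conjugate already known to work. In jasmonate-deficient Arabidopsis, a methyl jasmonate spray is dependable, the free acid is feeble, and JA-Ile, the very hormone the receptor recognizes, yields next to nothing. The likely explanation is that conjugates miss the anthers during the period when they can respond, sealed within the bud. Your blossom measurement cannot exclude this, because homogenizing a flower erases location. Flowers can even contain roughly normal amounts of JA-Ile and stay sterile.

Now, that knowledge has a narrow base, and oilseed rape may behave differently. You must find out. Take at least six plants per treatment and compare vehicle, methyl jasmonate and JA-Ile, keeping the volatile ester in another room. Score how many plants respond and how many pods each fills. If JA-Ile does nothing, change how you apply it or what you measure. Once it restores fertility time after time, give JA-Phe the same way. Only then do empty pods tell you something.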